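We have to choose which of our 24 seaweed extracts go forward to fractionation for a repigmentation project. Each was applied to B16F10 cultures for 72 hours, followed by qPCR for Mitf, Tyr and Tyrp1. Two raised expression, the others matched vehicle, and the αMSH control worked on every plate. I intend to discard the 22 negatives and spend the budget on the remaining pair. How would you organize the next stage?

Before discarding anything, rescreen those 22 in the presence of a subthreshold dose of αMSH. Your shortlist currently favors direct inducers. Extracts that strengthen keratinocyte signals had none to work on in B16F10 monoculture, while the control succeeded by providing its own.

1. Establish the highest αMSH concentration that changes neither transcripts, tyrosinase activity nor melanin. Try a range around 0.2 nM.
2. Apply it simultaneously with non-toxic doses of each extract for 72 hours. Include solvent-matched vehicle, low αMSH alone and 20 nM αMSH. Reduce the low dose if it lifts the baseline.
3. Express results as 2^(−ΔΔCt) relative to low αMSH alone.
4. Repeat promising extracts with and without hormone, checking for an interaction by two-way ANOVA on ΔCt.
5. With low αMSH present, confirm L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm. Use phenol red-free medium, subtract extract blanks and normalize to protein.

Then allocate the budget. Support for this rescreen is limited, so I cannot predict whether your list will grow. If a potentiator advances, assay its fractions with low αMSH too.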